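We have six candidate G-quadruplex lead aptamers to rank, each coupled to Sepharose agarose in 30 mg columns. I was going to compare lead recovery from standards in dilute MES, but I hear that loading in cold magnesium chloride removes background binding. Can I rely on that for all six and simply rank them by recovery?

Use it as your starting medium, but keep a control in the ranking. In MES, even control DNA retains lead, and cadmium and cobalt are not separated from it, so a poor candidate could look excellent.

With a suitable aptamer and clean standards, magnesium chloride works well: expect around four fifths of the lead back, against a tenth on control DNA. Some of your sequences could prefer another medium, however.

Include a poly-T column. Condition each bed with 5 mL of 5 mM MgCl₂ alone, pH 6.0. Load 1 mL of that medium containing 30 ng each of lead, cadmium and cobalt, and follow with five 1 mL washes, keeping all these solutions at 4 °C. Collect three 250 µL fractions in room-temperature 1 mM EDTA, pH 6.0, closing the outlet for seven minutes each time. Leave copper out of the score, since it binds control DNA too.

Rescreen weak candidates in other media before discarding them. Shortlist those reaching about 70–80% with competitors and control lead under about 15%, and rank them by their margin over poly-T.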